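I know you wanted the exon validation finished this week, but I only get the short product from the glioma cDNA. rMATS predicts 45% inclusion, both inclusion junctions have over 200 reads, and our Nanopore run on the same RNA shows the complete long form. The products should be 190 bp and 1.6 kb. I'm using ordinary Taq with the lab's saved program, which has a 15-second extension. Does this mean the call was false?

No, the call is very likely real. Both junctions are well supported, and Nanopore shows the complete long form. Taq needs about a minute per kilobase, so 15 seconds is enough for 190 bp but far too short for 1.6 kb.

I'd run two things side by side:

- Repeat the PCR with a two-minute extension and about 30 cycles. The long band may still be faint because the short product amplifies more efficiently.
- Pair each flanking primer with a primer inside the exon, aiming for products of 100 to 250 bp. These test both inclusion junctions without competition from the short form. Include a no-RT control and Sanger sequence the products.

If the junction reactions work but the long band is still missing, try a long-range polymerase, adding 3 to 5% DMSO if the exon is GC-rich. If they fail too, or the long band stays absent, remake the cDNA from the sequenced RNA with a thermostable reverse transcriptase and both oligo(dT) and random primers, as it may be truncated.

Don't expect the bands to reflect 45% inclusion with such different sizes. For that number, use digital PCR or efficiency-corrected qPCR with similarly sized amplicons for the inclusion and skipping junctions. The longer extension takes only an afternoon, so this week is still realistic.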